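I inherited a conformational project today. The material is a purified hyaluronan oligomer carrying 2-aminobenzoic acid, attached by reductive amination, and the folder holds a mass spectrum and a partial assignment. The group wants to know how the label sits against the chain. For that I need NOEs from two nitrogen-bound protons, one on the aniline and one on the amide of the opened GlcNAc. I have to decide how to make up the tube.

Above all, I must screen from pH 6 right up to about 10, with pH 9.4 as my favorite. Generic exchange rates would have me settle at 7.5 to 8 and assume the amide is gone above 9. But this amide tolerates more base than they imply, and the aniline NH seems to need that extra base to suppress exchange through protonation. Stopping at 8 could hide the best conditions from me entirely.

I cannot calculate my way out, either. The rates match at pH = [pKw + log10(kA/kB)]/2, with kA for acid catalysis at the aniline and kB for base catalysis at the amide. Misjudging each tenfold could cost me a whole unit.

So I will take 1D spectra in 95% H2O/5% D2O at the NOESY temperature, crowding the points above 8.5, and pick the pH where the weaker proton is clearest. Only one compound underlies 9.4, so my spectra get the final say. Afterward I will assign protons and carbons there and at pH 6. If the shifts differ substantially, I can claim only the alkaline structure.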